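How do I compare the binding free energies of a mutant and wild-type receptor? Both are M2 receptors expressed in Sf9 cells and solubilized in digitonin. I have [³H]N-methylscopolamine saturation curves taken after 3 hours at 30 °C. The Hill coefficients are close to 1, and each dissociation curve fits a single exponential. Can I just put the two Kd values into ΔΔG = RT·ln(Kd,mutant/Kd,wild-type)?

You could end up reporting a difference in settling speed as a difference in binding energy. That equation needs equilibrium constants, and wild-type binding is still falling at 3 hours. It crests around 20 minutes and only becomes constant over roughly 9 to 21 hours, apparently as sites convert to weaker binding. Neither your Hill coefficients nor your dissociation fits rule this out, and the five-half-life rule misses it.

Remeasure the wild type at about 15 hours, where Kd should be near 10 nM. Do not assume that the mutant shares this schedule. For both proteins, track specific binding below, around, and above Kd, with frequent samples during the first hour and more at 3, 6, 9, 15, and 21 hours. Pick a time when every trace has finished falling.

Resist shortening the assay to preserve counts. Ongoing denaturation would keep reducing them, whereas a stable level above zero points toward redistribution. If unsure, see whether a late saturating dose of radioligand recovers the lost binding. Then calculate ΔΔG from the plateau Kd values.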